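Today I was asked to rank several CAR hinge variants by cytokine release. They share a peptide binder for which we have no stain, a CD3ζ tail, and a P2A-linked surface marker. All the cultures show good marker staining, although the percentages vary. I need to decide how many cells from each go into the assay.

Before counting anything, I need evidence of CAR protein. A linked marker can look healthy while one variant's receptor is nearly absent, and matching percentages would make that look like a hinge effect. I will blot lysates for cytoplasmic CD3ζ beside untransduced cells, looking for a CAR band above the endogenous 16 kDa band. If CAR signal, divided by loading control and marker-positive fraction, is comparable, I can normalize on the marker. Any variant with a faint or missing band gets sequenced and retested without the marker cassette before I rank it.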